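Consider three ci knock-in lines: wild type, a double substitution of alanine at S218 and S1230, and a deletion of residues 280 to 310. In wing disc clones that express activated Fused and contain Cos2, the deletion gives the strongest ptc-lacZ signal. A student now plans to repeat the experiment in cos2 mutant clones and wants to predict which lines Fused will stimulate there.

Predict each response from the Fused sites that have been lost as well as those that remain, and test it both with and without Cos2. In the absence of Cos2, wild type should roughly double its activity. Both variants should stay level or fall, and losing about half would be unsurprising.

Removing Cos2 blocks Ci processing, so it seems that every response should become easier to see. However, Cos2 probably also helps Fused activate Ci when some sites are missing. A deletion can relieve inhibition while removing activating sites, making it hyperactive with Cos2 yet inhibited by Fused without it.

First, map the changes against all reported sites, including S218, S286/T294, S1230 and S1382, even those dismissed in cultured cells. The deletion here removes S286/T294.

Second, make each endogenous knock-in the only Ci source, with dose-matched wild type in every background.

Third, measure Fused-independent activity in cos2 clones and in discs lacking Fused kinase activity. The deletion may already be near maximal in cos2 clones.

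Fourth, express activated Fused in smo clones with and without Cos2, ideally matching smo genotypes in the baselines. Divide clone intensity by the border intensity of wild-type discs from the same experiment. Subtract activity without Fused from activity with it, and test two-sided. Wild type must rise without Cos2 to show that the kinase works.

Fifth, stain full-length Ci to separate abundance from activity. Score anterior Engrailed too, since ptc-lacZ can saturate and Engrailed can repress ci.

Finally, compare each line's border with and without Fused kinase activity before calling it unresponsive.

The reversal rests on limited evidence with membrane-tethered Fused, and its cause is unknown. Deletions remove more than sites, and S286/T294 substitutions have not been tested alone, so confirm with point mutants. Do not extend the prediction to normal border signaling or vertebrate Gli proteins.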